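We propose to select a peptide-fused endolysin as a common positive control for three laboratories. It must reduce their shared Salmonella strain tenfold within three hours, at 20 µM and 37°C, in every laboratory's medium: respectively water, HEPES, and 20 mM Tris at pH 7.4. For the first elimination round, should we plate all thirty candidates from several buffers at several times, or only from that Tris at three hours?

Review: The cheaper design sends diverse candidates through a single gate. Ordinarily that loses good ones whose working range lies elsewhere. It is a real possibility with these fusions, which can appear inert by viable count in salt-free Tris at pH 7.4 while killing in HEPES or in Tris at pH 8.0. A claim of general inactivity would need buffer, pH and time varied together.

For that effect to harm your selection, however, success elsewhere would have to make a rejected candidate eligible. You require success in every medium, including this Tris, so no rescue could reverse an elimination.

Take the second option. Plate at three hours against a matched storage-buffer control, eliminate candidates that miss the tenfold reduction, and take only the remainder into the other two media.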